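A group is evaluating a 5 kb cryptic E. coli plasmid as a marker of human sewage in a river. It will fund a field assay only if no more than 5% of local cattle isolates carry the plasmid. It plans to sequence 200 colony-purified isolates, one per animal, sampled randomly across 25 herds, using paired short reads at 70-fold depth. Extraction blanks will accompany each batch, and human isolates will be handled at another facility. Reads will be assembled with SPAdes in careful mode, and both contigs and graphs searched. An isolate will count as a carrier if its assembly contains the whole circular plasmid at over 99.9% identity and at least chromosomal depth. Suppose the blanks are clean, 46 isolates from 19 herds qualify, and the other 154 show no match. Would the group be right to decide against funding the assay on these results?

The funding limit allows ten carriers among 200 isolates, so at least 36 of the 46 calls would have to be wrong for the observed rate to meet it. Could that many assemblies contain the plasmid when the bacteria did not?

Human isolates are handled elsewhere, which removes the most obvious source of stray copies. Contaminated reagents or a sequencing control would be expected to appear in blanks or broadly across samples, yet the blanks are clean and 154 isolates have no match. Reads misassigned between libraries can assemble into a small circle, particularly from a high-copy plasmid, but they would usually give shallow coverage. Reaching chromosomal depth, around 70-fold, in dozens of libraries while leaving the rest empty is implausible. Such leakage would also need a rich source in the same run.

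A related plasmid sharing a replication gene could mislead a search based on partial matches. Here the whole circle must match at over 99.9%, which permits only a handful of differences in 5 kb. An assembler would not plausibly build that from unrelated elements, and a field assay for the plasmid would almost certainly detect it. Assembly can also lose small plasmids, but searching the graphs reduces that risk, and any missed carriers would only raise the true rate.

Animals in a herd share strains, so the 200 isolates are not fully independent. However, carriers occur in 19 of 25 herds, which excludes one or two unusual farms as the explanation. The estimate of 23% has a simple 95% interval of about 18% to 29%. Even treating the study as only 25 independent observations leaves a lower bound near 10%, twice the limit.

The plasmid may originally have reached these cattle from people, but their manure would trigger the assay regardless. Carriage above 5% is established with high confidence, and further confirmation would cost money with little prospect of changing the outcome. The group would be right to decline funding.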